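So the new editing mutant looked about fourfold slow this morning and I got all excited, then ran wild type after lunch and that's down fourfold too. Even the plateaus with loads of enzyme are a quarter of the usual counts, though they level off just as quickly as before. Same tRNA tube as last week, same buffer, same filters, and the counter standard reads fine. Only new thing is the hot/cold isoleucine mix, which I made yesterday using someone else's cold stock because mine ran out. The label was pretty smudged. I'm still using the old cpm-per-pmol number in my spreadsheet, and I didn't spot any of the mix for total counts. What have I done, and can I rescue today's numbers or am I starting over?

Your new mix probably has a quarter of the assumed specific activity because the borrowed cold stock was stronger than you thought. That shrinks every count without changing how quickly reactions plateau. Adding too little label would look similar.

- Spot a known volume of mix, dry it without washing and count it. Normal totals implicate the cold stock, while a quarter of normal means too little label.
- Confirm the stock concentration with its owner, then recalculate cpm per pmol. Totals alone cannot reveal excess cold isoleucine.
- Failing that, make a mix from freshly weighed isoleucine and compare plateaus on the same tRNA for a correction factor.

Today's numbers should be rescuable, so repeat only measurements where isoleucine was meant to be subsaturating. Under today's conditions, sadly, your mutant charges like wild type.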